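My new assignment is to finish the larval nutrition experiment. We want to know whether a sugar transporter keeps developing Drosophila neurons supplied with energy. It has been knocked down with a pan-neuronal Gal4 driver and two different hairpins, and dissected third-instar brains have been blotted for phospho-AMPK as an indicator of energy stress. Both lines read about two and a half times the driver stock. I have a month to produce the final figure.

What differs between these larvae and their controls? They have less transporter, but they are also expressing a hairpin. In adult heads, driving a neuronal hairpin can roughly double or triple phospho-AMPK without any fly target. Support for that is limited, the mechanism is unsettled, and I can't assume it carries over to larval brains. Still, it could account for our entire increase. Both hairpins could trigger it, and qPCR would only tell me that the transcript fell. I need to measure it here.

The essential cross is our driver to a GFP hairpin. I'll match the genetic background, vector, hairpin type and landing site as closely as stocks allow. An empty landing site won't serve, because it makes no hairpin.

I'll also drive three hairpins against genes with no expected AMPK connection, to see how much lines vary, remembering that those genes might have effects of their own. Driver-only and undriven larvae stay in the design.

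All crosses will grow together, and I'll dissect stage-matched larvae from independent vials. Genotypes will share gels, probed for phospho-AMPK, total AMPK and tubulin. I'll examine both normalizations, since the artifact's size may depend on which I use.

Then I need two ratios. GFP hairpin over driver-only estimates the artifact. Transporter hairpin over GFP hairpin estimates the gene's contribution, and I'll test that contrast directly and put its confidence interval in the figure. If GFP came out at 2.0, for instance, our 2.5 would shrink to 1.25.

My threshold has to come from these larval controls. A value within their spread would neither support nor rule out a role for the transporter. A value clearly above it would justify an RNAi-resistant rescue, with the hairpin still expressed and UAS copy number matched. Until then, I'll leave energy stress out of the figure title.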